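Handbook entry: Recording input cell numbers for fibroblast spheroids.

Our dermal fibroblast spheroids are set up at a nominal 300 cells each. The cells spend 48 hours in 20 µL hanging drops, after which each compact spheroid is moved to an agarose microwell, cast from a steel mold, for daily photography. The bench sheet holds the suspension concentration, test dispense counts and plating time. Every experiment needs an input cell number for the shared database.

Use the mean number of cells delivered per drop.

Extra work is needed when loose cells are settled directly into molded agarose. Demolding can damage the walls, even with a polished or coated mold, and the non-adhesive gel can then physically retain perhaps 10–50% of the cells, most for days. That estimate is rough, but it makes the seeded count an upper bound until the walls have been imaged and found clear. Here, aggregation is finished in hanging drops before the cells meet any agarose. The walls cannot affect how many cells came together, so the ordinary procedure applies.

1. Prepare a single-cell suspension and count it. Clumps make both counting and dispensing uneven.
2. Dilute to 15,000 cells per mL, because this gives 300 cells in each 20 µL drop.
3. Keep the suspension gently stirred while plating. Otherwise cells sink in the reservoir, and early and late drops receive different numbers.
4. Count the cells in about ten test dispenses spread over the run. These show what the pipette really delivers and how much it varies.
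5. Calculate the mean and standard deviation of those counts. Use this mean in place of the nominal 300, since it reflects any dilution or pipetting error.
6. At 48 hours, confirm as usual that each drop holds a single spheroid, and transfer it intact. Exclude drops that have dried, merged or formed several clusters, because they no longer represent one dispense in one spheroid.
7. Enter the mean as cells seeded per drop, with its standard deviation, the number of dispenses and the plating time. Note that incorporation was not separately measured, so that nobody mistakes the entry for a count at transfer.

Make no deduction for the microwells, and begin daily photography as planned.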